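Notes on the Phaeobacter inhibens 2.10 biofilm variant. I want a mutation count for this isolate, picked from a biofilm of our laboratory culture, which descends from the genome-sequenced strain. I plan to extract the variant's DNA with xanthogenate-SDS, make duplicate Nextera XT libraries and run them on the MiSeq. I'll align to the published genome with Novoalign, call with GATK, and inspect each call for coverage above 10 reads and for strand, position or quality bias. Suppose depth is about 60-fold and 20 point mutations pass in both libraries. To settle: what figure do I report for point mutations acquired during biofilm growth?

I can't report a figure for biofilm growth yet, only 20 point differences from the published genome. Could some predate the biofilm? Easily, since our culture has its own passage history and the reference may contain errors. Both would appear in duplicate libraries, at full depth and without bias, so my filters would pass them. With so few new mutations expected per generation, these could explain most or even all of the 20.

I'll sequence the stock that seeded the biofilm through the same pipeline, then count only variant calls where the parent is well covered and lacks the allele. Sanger sequencing those 20 sites in the parent would also work.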